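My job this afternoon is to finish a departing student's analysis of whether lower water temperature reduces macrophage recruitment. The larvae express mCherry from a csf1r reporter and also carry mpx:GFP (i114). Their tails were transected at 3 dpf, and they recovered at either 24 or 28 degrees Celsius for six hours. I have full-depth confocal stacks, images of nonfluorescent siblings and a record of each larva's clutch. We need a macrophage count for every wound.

Can I take red leukocytes to be macrophages here? The case where I could not is mpeg1:mCherry (gl23), which labels some neutrophils too. Combined with i114, it gives double-positives amounting to roughly a seventh of labeled cells at six-hour tail wounds, against about a fiftieth when the colors are exchanged. Those sizes are tentative, but with gl23 I would need the green channel to move uniformly double-colored cells into the neutrophil total.

These fish get their mCherry from csf1r, however. That reporter does not show the overlap with mpx:GFP, and it is the one I would use to confirm a gl23 result anyway. There is no mpeg1 transgene in the experiment, so the ordinary count is appropriate and there is nothing to subtract.

I will go ahead in the usual order.

1. I will mask the filenames so that I cannot tell the temperatures apart while scoring.
2. I will check that acquisition settings match, estimate background from the nonfluorescent siblings and apply one red threshold throughout.
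3. I will draw the same region in every larva, running from the end of the caudal vascular loop to the cut surface.
4. I will leave out pigment cells, as is routine with csf1r reporters, recognizing them by their flat, spreading shape and position just under the surface.
5. I will count each remaining red cell once, moving through the slices to separate crowded cells at the margin.
6. I will enter that total as the larva's macrophage count and compare the temperatures, taking clutch into account and showing every fish on the plot.

The green channel is available if we later want neutrophil numbers, but today's question can be answered from the red one. In the methods I will name the reporter, define the region and mention the pigment cell exclusion. I will then report the difference in macrophages per wound at six hours, with its confidence interval.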